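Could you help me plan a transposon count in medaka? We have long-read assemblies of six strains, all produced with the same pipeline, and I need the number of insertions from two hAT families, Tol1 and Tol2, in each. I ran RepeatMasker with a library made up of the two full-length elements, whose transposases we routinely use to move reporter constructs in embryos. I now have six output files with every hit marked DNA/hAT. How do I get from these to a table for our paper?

You can go straight to counting. Superfamily assignments need investigating when they rest on library entries with no verified transposase, as has happened with vertebrate entries called Mutator. In that case, every hit repeats a name that may be wrong. Your two entries are established hAT elements whose transposases work in your own embryos, so the DNA/hAT label is sound.

1. Confirm that all six runs used the same RepeatMasker version, search engine and settings. Compare assembly completeness, and exclude alternate haplotigs so that no locus appears twice.

2. Extract the Tol1 and Tol2 rows from each output file. Keep the genomic coordinates, strand, position within the element, divergence and fragment ID.

3. Resolve overlapping hits by retaining the better-scoring match for each stretch of DNA.

4. Join pieces of the same insertion. Start from the ID column, and check that the pieces lie close together, on one strand and in the expected order. An internally deleted copy should count once, even if its ends appear on separate rows.

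5. Apply one minimum length and one maximum divergence to all strains. Repeat the tally with somewhat looser and tighter values to see whether the ranking depends on your choice.

6. Inspect a handful of loci per strain in a genome browser to make sure the joining behaved properly. Flag copies at contig ends, where one insertion could be split in two.

7. Count loci by family and strain, separating full-length from partial copies. Shorter derivatives belong in the total even when they no longer encode a protein.

8. Tabulate the counts alongside assembly size, and give the library accessions and cutoffs in your methods.

Describe the totals as Tol1 and Tol2 insertions, since your search covered those two families and medaka carries other hAT elements too.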